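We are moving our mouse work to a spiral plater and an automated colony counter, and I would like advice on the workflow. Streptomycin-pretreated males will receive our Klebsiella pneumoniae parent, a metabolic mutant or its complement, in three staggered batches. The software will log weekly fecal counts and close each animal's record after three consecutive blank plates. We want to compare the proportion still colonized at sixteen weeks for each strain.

Change the rule that closes the records. Your instruments still count only what is in the fecal sample. With derivatives of one K. pneumoniae strain in this mouse model, gut carriage can continue through two or three months of blank fecal plates, far longer than your three-week rule allows. A complement that is undetectable in feces can have near-parental gut loads, about 10 to 100 times the nominal fecal limit.

Have the software mark those animals as "no detectable shedding" and leave them enrolled. Necropsy each batch sixteen weeks after its own inoculation. Give every mouse four sample codes, for proximal intestine, ileum, cecum and colon contents. Do not pool them, because a mutant can be concentrated in the lower gut. Weigh, suspend and dilute each sample, then spiral-plate it on the selective agar used for feces. Work out each detection limit from the sample mass, dilution and volume actually counted.

Export shedding duration in one table, and segment loads, limits and positive fractions in another. Use the second table for your sixteen-week comparison and for judging internal rescue.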